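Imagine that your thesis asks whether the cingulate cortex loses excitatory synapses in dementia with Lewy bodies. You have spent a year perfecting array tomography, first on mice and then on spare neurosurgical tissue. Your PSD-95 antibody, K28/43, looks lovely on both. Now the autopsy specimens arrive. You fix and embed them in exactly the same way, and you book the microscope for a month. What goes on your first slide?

Your first slide should begin an antibody comparison, using those autopsy specimens. You might think the surgical tissue settled the matter, since it was human. But its history was different, and in embedded autopsy cortex the specific signal from K28/43 can all but disappear. You would see devastating synapse loss where the protein is still present. Perhaps one epitope changes after death, though that is untested.

So reach for its siblings, K28/77 first, then K28/74 and K28/37. Leave your fixation alone. Cut serial sections at 70 nanometers from several donors, try a range of dilutions, and co-stain with synapsin and a separate PSD-95 antibody. Does a dot continue into the next section? Is it beside a terminal? Have you ruled out nuclei and lipofuscin? Then ask how many synapses each clone finds per volume, and what fraction of its dots are synapses. You want both high.

We have only limited qualitative evidence here, which is why you check. Keep one clone across your groups, and believe a drop only when another reproduces it.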